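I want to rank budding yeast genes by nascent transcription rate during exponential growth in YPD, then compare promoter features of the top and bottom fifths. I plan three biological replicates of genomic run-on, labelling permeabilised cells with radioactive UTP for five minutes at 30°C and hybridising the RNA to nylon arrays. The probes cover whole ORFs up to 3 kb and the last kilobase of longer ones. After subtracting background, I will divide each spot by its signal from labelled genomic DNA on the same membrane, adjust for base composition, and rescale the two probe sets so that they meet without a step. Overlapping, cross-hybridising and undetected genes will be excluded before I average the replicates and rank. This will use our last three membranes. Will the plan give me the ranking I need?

Dividing by genomic DNA signal deals with differences in the amount and hybridisation of each probe, and your composition adjustment handles unequal uridine content. The exclusions remove signals you cannot assign, although your bottom fifth will then mean the lowest among detected genes. Three replicates should be adequate for groups this broad, provided the remaining error is random.

The labelling reaction can introduce an error that all three would share. Permeabilisation, normally with sarkosyl, prevents new initiation and disrupts chromatin, and supplying nucleotides lets the engaged polymerases move. Label is therefore laid down beyond where each polymerase stood in the living cell. The start of a gene empties without being refilled, while polymerases near the end run beyond the probe. If they travelled 300 bases from an even distribution, a 500-base ORF could lose up to 30% of its signal per base, compared with 5% for a 3 kb ORF. Any excess of polymerases near the promoter would push the other way, favouring short genes. A probe covering only the last kilobase of a long gene largely escapes both effects.

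Genomic DNA undergoes none of this, so it cannot correct it. Rescaling the probe sets removes the step at 3 kb but leaves any trend among the shorter genes, which make up most of the genome. Genes near your cutoffs would then enter or leave the extreme fifths partly because of length. That matters because length is associated with promoter class. Ribosomal protein genes, for example, are short and have distinctive promoters, so a length bias could alter an apparently convincing motif enrichment.

I am fairly confident that length will affect the signal, though unsure of the net size or direction. Fortunately, addressing it needs no more membranes. Run the experiment, but choose your top and bottom fifths within narrow length bands, keeping the two probe sets separate. This sacrifices any real association between length and transcription, and gives you a ranking among comparable genes on which to base the promoter analysis.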